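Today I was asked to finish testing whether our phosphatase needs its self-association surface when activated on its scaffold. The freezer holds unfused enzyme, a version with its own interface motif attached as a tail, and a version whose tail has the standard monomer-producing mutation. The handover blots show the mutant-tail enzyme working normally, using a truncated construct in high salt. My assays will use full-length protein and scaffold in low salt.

Those blots clear the mutant tail only for the conditions in which they were run. The mutation breaks a dimer by spoiling both sides, whereas this tail sits permanently beside an unspoiled site. A little remaining affinity could be enough to shut the enzyme off. My instinct says that scaffold-driven pairing will displace it, but an enzyme that grips its partner better may grip the tail better too. If both tails inhibited, I might discard a real block as an artifact.

I therefore need a scrambled tail, with the same residues and linker but the key contacts shifted out of register. I will run it alongside unfused and native-tail enzyme at equal concentrations, all full length, on the scaffold and in low salt.

Native-tail inhibition with normal scramble activity will count as specific, whatever the point mutant does. Should the scramble inhibit, I will test a second shuffle and the bare linker, since experience with one protein cannot guarantee an inert scramble. Even a clean result will leave open whether this surface binds another phosphatase or the scaffold.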